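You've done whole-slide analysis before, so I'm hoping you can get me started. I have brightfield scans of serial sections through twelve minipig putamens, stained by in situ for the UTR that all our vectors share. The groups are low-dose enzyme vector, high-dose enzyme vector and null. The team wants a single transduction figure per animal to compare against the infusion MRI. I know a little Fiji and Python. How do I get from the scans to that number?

I'd report the percentage of putamen volume transduced, using QuPath, which handles whole slides better than Fiji.

1. Outline each putamen, blinded to group.
2. Set stain vectors and threshold the chromogen against negative control tissue, keeping isolated puncta detectable.
3. Score roughly 100 µm tiles as positive when they contain labeled cells above background, whether speckled or filled.
4. In Python, sum the whole area of positive tiles and multiply by the distance between sampled sections. Divide by putamen volume calculated likewise.
5. Compare with percentage coverage on MRI, which largely cancels shrinkage.

Check the nulls before batch processing. They may show only faint puncta where the enzyme vector fills cells, probably because RNA without an open reading frame stays nuclear or decays faster. Intensity or stained pixel area would then make them look underdosed. If you need evidence of equal delivery, measure vector DNA.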